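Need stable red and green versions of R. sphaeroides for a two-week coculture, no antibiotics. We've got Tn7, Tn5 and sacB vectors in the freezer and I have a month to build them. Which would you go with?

I'd go with Tn7, adding a conjugal helper strain to the mating, because the usual triparental mix can give no colonies in wild-type R. sphaeroides. Tn7 puts both colours in single copy at the same site downstream of glmS, stays put without selection and should take two to three weeks.

1. Clone each fluorophore behind the same constitutive promoter, one known to work in Rhodobacter. mCherry and sfGFP are a sensible pair.
2. Mix recipient, construct donor, transposase donor and a strain carrying a helper such as pEVS104, even if your donors already have integrated RP4. Mate overnight at 30 °C, then select on Sistrom's with the appropriate antibiotic. DAP-requiring donors and helper make removing E. coli easy.
3. Restreak, check both junctions by PCR and freeze two or three clones per colour.
4. Compare brightness against untagged cells, then passage a 1:1 mix for a few days to check for a fitness difference. If you're comparing genotypes, build both in both colours.

As a backup, prepare a recipient expressing tnsABCD from a pBBR1 plasmid in parallel. This raises yield, probably because transient transposase expression is limiting. Cure it afterwards by growing without selection and patching for marker loss.

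Use sacB if Tn7 gives nothing after two matings or its site is already occupied. It's equally stable, but needs homology arms and another week or two. I'd skip Tn5, since random insertions can give the two strains different fitness and brightness.

If the coculture is anaerobic and photosynthetic, remember that both proteins need oxygen to mature, and the pigments will absorb some signal. Aerate samples in the dark for a few hours with chloramphenicol to stop growth before counting, and test this on known mixtures first.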